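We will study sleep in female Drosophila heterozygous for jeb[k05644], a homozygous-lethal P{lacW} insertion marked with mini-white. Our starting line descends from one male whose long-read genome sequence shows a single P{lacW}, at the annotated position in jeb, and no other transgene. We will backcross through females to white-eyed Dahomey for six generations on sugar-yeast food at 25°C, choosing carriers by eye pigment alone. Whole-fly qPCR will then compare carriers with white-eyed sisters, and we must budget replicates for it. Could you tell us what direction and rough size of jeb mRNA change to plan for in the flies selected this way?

The first thing to settle is whether pigment will still identify the jeb insertion after six generations. Selection by eye colour can go astray when a stock carries a second marked element, but your founder's sequence shows just one, in the right place. Mini-white sits inside that element, so recombination in females exchanges the flanking background without separating marker from insertion. Movement would require transposase, which P{lacW} does not encode, and nothing you describe points to mobilization.

Next is what the insertion does to the transcript. Homozygous lethality is consistent with substantial loss of function, although it does not prove that the allele makes no RNA. If the affected copy contributes nothing and the other works normally, carriers will have half their sisters' level. Residual transcription or some compensation would bring that nearer three quarters. An increase from transcription out of the element is conceivable, but there is no particular reason to plan around it.

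Your comparison is also sound. Sisters share food, temperature and most of their background, and the pigment difference is unlikely to shift jeb expression comparably to losing one copy. Whole-fly extraction dilutes a largely neural transcript, but the insertion is present in every expressing cell, so dilution does not erase the proportional change.

For budgeting, a 30% reduction is about half a qPCR cycle. Assuming a standard deviation of 0.3 cycles between normalized biological replicates, eight per genotype gives roughly 90% power to detect it.

Plan for lower jeb mRNA in carriers, by roughly 30 to 50% relative to their white-eyed sisters, and budget eight independent pools per genotype. Backcross and select by pigment as proposed. I am confident the selected flies will carry the insertion, fairly confident of a decrease, and less sure of its exact size.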